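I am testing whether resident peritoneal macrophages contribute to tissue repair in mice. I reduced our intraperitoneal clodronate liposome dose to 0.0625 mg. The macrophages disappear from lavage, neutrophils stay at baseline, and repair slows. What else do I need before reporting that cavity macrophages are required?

You need evidence separating the cavity from other tissues. That dose limits inflammation but still kills most Kupffer cells, and it may deplete omental macrophages.

Compare treated and control lavage, liver and omentum at 24 hours, at injury and at the endpoint. Count F4/80-high, CD11b-intermediate Kupffer cells, then measure their TIM4-positive fraction, because TIM4-negative replacements can restore the total.

Next, test for rescue with 100,000–200,000 purified congenic cavity macrophages, given eight days after dosing and before injury. Check where they settle. Without such evidence, attribute the delay to depletion across several tissues.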